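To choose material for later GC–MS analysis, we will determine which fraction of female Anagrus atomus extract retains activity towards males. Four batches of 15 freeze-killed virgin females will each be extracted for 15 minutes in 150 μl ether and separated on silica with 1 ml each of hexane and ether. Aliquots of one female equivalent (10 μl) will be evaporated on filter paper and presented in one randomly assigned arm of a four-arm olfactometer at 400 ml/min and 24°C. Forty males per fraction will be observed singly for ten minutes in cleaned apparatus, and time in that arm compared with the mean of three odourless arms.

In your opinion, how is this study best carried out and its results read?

Let's follow the dose first. Fifteen females in 150 μl gives one equivalent per 10 μl, but each fraction leaves the silica in 1 ml, where 10 μl holds at most 0.15 equivalents. The stated dose therefore implies concentrating each fraction back to 150 μl, which we do under gentle nitrogen, avoiding dryness.

Next we consider loading. Putting 150 μl of ether ahead of 1 ml of hexane could carry moderately polar compounds into the first fraction. That would blur the polarity assignment, though the active fraction would still be the one to analyse. Gently exchanging into hexane first avoids it.

Could the attractant evaporate too quickly at 400 ml/min? That depends on its volatility, so we use fresh paper for each male and run unfractionated extract identically to show that activity survives the handling.

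With those details, the design should serve its purpose. We put solvent-treated paper in the control arms and compare each male's treated-arm time with his control mean, expecting about 150 seconds each at most without a preference. We take the consistently preferred fraction to GC–MS alongside a procedural blank. If only the crude extract works, we recombine the fractions to distinguish a required blend from losses during separation.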